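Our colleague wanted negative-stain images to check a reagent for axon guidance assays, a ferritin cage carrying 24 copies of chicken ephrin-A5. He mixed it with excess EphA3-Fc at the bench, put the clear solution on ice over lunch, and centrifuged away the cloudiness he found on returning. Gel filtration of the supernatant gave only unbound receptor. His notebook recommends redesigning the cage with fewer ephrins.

The mixture clouded only after it went on ice. That raises the possibility of reversible cold precipitation, with the missing complex sitting in his pellet. Atacicept-coated BAFF 60-mers behave this way and come back intact on warming, although that is not established for ephrin cages.

He should let a cloudy aliquot reach room temperature. If it clears, he should take up the cold pellet in room-temperature buffer and perform the whole gel filtration without refrigeration. Only if it stays turbid should he move to dilution, extra receptor or a monovalent binder.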